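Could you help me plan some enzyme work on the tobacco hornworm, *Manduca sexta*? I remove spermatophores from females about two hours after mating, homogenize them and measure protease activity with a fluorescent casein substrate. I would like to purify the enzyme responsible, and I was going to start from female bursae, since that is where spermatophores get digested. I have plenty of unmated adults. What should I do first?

First, try to obtain a spermatophore that was finished outside the female. Your homogenates mix material from both sexes, so you could end up purifying from the wrong one. *Spodoptera exigua* males complete their spermatophores after losing their mates at five minutes, and protein cleavage still follows, suggesting a male enzyme. That evidence covers just one protein, and hornworms may differ.

Set up several virgin pairs at night and coax them apart five minutes after they join. Keep each male somewhere clean and watch whether he continues. Once growth ends, collect the spermatophore with clean forceps, provided its shape and filling match a natural one. Snap-freeze without delay. Omit inhibitors from portions used for activity assays, but include them for protein identification.

Assay these beside freshly deposited spermatophores and virgin tracts from both sexes. Activity in the external specimens favors a male source, though traces from coupling remain possible. Inactive male glands would not exclude him, since proteases are often stored as precursors.

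If your males stop when separated, dissect immediately after natural matings and keep both sexes as candidates.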